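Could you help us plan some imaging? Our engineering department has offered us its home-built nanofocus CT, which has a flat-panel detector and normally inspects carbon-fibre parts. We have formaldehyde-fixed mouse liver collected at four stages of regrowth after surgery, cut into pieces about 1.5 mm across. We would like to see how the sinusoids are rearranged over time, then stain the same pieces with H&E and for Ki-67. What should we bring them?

Bring thin, unstained paraffin cores first, and request lengthy scans with drift correction and phase retrieval. Ordinary inspection settings can miss liver's slight contrast against wax. Labs report uneven success, so check the images against slides from those cores.

If you cannot trace sinusoids, bring fixed, unstained pieces that you have freeze-dried, because air makes the channels stand out. Rehydrate and embed after scanning for H&E and immunostaining, testing Ki-67 against conventionally processed tissue. Organisation is mostly maintained, but pieces may shrink to about 30% of their volume (two-thirds of their length), so measure shrinkage at every stage of regrowth.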